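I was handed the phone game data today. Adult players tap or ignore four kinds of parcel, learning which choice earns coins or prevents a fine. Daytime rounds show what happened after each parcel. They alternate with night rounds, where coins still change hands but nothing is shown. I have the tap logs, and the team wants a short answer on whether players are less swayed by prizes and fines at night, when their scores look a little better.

Better scores can't answer that. I should actually predict more Pavlovian bias at night, because hiding outcomes can suppress tapping mostly for fine parcels, widening the prize–fine gap while improving accuracy. Roughly 40% more is my loose guess, unverified for phones.

I'll compute (tap-for-prize − tap-to-prevent-fine) + (ignore-to-prevent-fine − ignore-for-prize) from each player's accuracies and check night rounds against neighboring days. I need all four conditions plotted before I interpret anything. Even then, players could be feeling less in control or simply tapping more warily, so my answer must allow both.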